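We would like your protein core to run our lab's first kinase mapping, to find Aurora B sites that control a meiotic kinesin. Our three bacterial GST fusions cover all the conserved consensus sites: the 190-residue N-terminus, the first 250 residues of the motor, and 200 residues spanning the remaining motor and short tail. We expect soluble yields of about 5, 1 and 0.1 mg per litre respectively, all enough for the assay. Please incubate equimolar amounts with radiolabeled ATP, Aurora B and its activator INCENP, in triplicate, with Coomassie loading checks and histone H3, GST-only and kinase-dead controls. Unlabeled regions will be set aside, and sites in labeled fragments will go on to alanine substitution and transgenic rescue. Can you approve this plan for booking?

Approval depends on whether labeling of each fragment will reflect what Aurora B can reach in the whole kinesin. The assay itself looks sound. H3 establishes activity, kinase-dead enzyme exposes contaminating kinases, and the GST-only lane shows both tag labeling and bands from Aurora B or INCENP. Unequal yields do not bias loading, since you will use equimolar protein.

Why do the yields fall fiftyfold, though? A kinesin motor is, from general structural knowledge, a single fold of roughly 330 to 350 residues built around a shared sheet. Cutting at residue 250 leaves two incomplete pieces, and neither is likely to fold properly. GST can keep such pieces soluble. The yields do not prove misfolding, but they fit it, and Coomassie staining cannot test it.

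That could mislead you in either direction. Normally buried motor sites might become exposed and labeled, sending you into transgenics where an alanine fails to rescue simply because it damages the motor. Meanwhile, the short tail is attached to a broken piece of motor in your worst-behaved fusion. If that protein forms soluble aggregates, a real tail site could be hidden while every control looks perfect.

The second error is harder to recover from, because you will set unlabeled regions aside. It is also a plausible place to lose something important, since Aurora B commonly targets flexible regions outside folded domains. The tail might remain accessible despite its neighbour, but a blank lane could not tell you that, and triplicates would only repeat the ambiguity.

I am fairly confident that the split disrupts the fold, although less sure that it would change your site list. The same ambiguity applies to conserved sites within the motor, since an aggregate can hide those as easily as one in the tail. What substrate would make their silence informative? An intact motor might also fold poorly in bacteria, leaving us with the same doubt. Aurora B mainly reads a few residues around its target, however, so it should not need the whole fold. A shorter piece carries less of the broken hydrophobic core and has a better chance of presenting its sites.

I would therefore keep your three fusions and add nested GST fragments, roughly half as long, around each cluster of conserved sites in the two motor-containing regions. Cut inside the motor where necessary, preferably in predicted loops, and leave flanking residues around every site. Run them with the controls you proposed.

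Advance a region if any fragment covering it shows reproducible, kinase-dependent labeling, even if the N-terminus is much brighter. A blank long fragment stays unresolved, and its region should be set aside only provisionally, once short, soluble versions also fail. Because trimming can expose buried residues, seek phosphorylation of any motor hit in native protein before interpreting failed rescue as lost regulation.

With those fragments added and the rule for dropping regions changed, I can approve the booking.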